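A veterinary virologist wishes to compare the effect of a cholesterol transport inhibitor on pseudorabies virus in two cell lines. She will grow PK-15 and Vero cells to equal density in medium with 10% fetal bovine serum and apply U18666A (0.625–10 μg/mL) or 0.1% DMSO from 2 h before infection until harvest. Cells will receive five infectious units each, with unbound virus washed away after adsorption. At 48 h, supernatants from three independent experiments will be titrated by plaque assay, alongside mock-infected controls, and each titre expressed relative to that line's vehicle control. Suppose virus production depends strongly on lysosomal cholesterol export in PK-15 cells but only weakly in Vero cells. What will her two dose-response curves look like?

Let's start with what the drug does. U18666A blocks NPC1, trapping cholesterol in late endosomes and lysosomes. The serum supplies lipoprotein cholesterol through that route, so there is a real supply to interrupt. Her doses are roughly 1.5 to 24 μM, and even the lowest should inhibit export substantially.

Could we just be poisoning the cells over two days? At five infectious units per cell, about 99% are infected at the outset, and pseudorabies virus makes most of its progeny within roughly the first day. The cells therefore need to tolerate the drug for much less than the full 50 hours, and the virus will have destroyed the vehicle cultures by harvest too. To mimic a tenfold fall in titre, toxicity would have to remove about 90% of productive capacity during that early window. That is unlikely at the low and middle doses. Some contribution at 10 μg/mL is possible, and viability in drug-treated mock wells would show it.

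Could the late harvest let inhibited cultures catch up? It could narrow a difference caused only by delay. However, there are almost no uninfected cells left for further rounds, and infected cells have a limited productive life. If production strongly depends on cholesterol export, fewer infectious particles will be made before the cells die, and that deficit should remain at 48 hours. Normalising to each line's vehicle control removes their difference in baseline yield.

We should therefore draw two well-separated curves. The PK-15 curve falls well below its control, probably already at 0.625 μg/mL, and declines further or levels off at a low titre as export becomes fully blocked. The Vero curve stays much nearer 100%, with a shallow decline and perhaps an extra dip at the highest dose.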